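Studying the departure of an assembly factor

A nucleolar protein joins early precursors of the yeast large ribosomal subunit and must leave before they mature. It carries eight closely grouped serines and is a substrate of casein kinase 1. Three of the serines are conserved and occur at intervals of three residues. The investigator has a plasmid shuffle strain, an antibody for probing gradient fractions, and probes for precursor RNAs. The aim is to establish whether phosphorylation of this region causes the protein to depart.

It is tempting to replace all eight serines and dissect the region only if a defect appears. However, defects need not increase with the number of substitutions. Removing the main kinase targets can trap a factor, while removing further serines may weaken its attachment until it falls off unaided. Growth, sedimentation and RNA processing can then all appear normal. Partial mutants therefore belong in the first experiment.

1. Define a core from conservation, kinase preference and any mapped phosphates. Here the three regularly spaced serines are the natural choice. Where there is no clear candidate, use each half of the cluster and a middle group overlapping both.
2. Construct, in one batch, alanine alleles covering the core, overlapping pairs within it, the core with one adjacent serine, the other five serines, and all eight. Add an allele with glutamates at the core.
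3. Measure growth and gradient distribution for every allele beside the wild type and, if viable, the deletion. Calculate the bound fraction as particle-associated signal divided by total signal.
4. Select the allele with the greatest retention. A real block should also stall downstream RNA processing, and may impair wild-type cells on overexpression. The glutamate allele should ease these defects, though mimics do not always work.
5. Assay partial and complete mutants with purified kinase. A complete mutant that accepts less phosphate but grows better suggests a bypass. Look for extraction at lower salt, or continued release when the kinase is depleted.
6. If the defects are slight, combine the partial alleles with a mild mutation in a neighbouring subunit that helps displace the factor.

This reversal is known from a single protein, and weakened binding remains an inference. Its frequency is unknown, and three substitutions are not necessarily optimal. It is less likely for clusters far from binding surfaces, and redundant sites may reveal themselves only when all are removed. Nevertheless, a healthy complete mutant cannot by itself establish that phosphorylation is unnecessary.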